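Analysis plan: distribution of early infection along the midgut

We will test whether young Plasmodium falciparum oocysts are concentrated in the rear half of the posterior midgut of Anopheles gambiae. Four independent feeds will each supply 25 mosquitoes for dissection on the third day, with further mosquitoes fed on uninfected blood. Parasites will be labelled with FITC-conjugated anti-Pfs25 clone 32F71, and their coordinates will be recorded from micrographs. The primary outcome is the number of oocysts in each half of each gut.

Only guts stained intact and unfixed at 56–62 hours will enter the analysis. Paraformaldehyde apparently abolishes recognition of ookinetes by 32F71, and we cannot assume that fixed oocysts would stain. Such a failure would produce false zeros while uninfected controls looked correct. We will therefore confirm staining on known infected material first, then stain in detergent-free PBS and promptly image oriented guts within containment. Mosquitoes reserved from each feed will be dissected on day 10. If they carry plentiful oocysts after blank early preparations, we will record those early counts as detection failures.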